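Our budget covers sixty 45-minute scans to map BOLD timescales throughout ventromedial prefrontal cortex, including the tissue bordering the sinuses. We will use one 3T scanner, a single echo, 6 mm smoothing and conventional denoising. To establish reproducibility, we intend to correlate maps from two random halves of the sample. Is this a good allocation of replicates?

Reviewer's comment: Both halves will share the same uneven measurement quality. When a nuisance contributes to a score, repetition reproduces its contribution too. A moderately slow-growing yeast mutant gains less volume before committing to division in every replicate, and seems to commit early each time, although its wait is about normal for its birth size.

Your halves could similarly agree because the same voxels have poor signal, and you would report a reliable neural gradient.

Low temporal signal-to-noise ratio (tSNR) here can resemble a long timescale, perhaps reflecting slow artifacts. Other groups' findings are inconsistent, so plot decay time against tSNR in your first scans. Move half the sessions to another scanner, regress out tSNR within each dataset, and make the correlation between residual maps your test of reproducibility.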